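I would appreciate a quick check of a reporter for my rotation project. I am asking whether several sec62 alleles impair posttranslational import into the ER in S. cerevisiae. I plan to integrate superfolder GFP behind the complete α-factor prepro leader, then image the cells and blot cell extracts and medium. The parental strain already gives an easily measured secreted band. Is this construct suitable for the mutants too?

Yes, use it unchanged. The pro region becomes dispensable for superfolder GFP when it follows the cotranslational Ost1 signal. That pairing leaves the ER rapidly and is productive in Pichia, but wild-type S. cerevisiae loses more of it through Vps10 and secretes less than from a direct Ost1 fusion.

You are studying posttranslational import with the α-factor signal, which is exactly where the pro region earns its place by helping GFP enter the ER. Removing it would impair your control, and switching to Ost1 would change the pathway under study.

1. Put one copy at the same locus in every strain.
2. Grow mutants and parent together under matched conditions.
3. Score cytosolic fluorescence as failed import, keeping it distinct from ER or vacuolar signal.
4. Blot both fractions, watching for precursor accumulation and reduced secretion.

Leaders have behaved differently in different hands, so establish the parent's cytosolic background first. If you later want maximum output of some other protein, rank Ost1, the hybrid and this leader by yield and correct processing.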